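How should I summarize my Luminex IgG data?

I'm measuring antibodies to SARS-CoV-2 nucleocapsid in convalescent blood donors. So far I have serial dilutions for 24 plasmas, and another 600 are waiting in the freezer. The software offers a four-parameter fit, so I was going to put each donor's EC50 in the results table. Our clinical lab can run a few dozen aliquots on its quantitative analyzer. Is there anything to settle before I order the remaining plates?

Check whether your donors' curves level off at the same height. On beads, plasma plateaus can differ by orders of magnitude, and that height can carry much of the information about antibody level. With d as the reciprocal dilution, your software fits:

signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope).

Divide every signal by 100 and you get the same EC50. A donor with feeble binding can therefore tie with your best one. I would proceed like this.

1. Make sure the pilot covers weak to strong donors, with antigen-free beads in each well. Eight fourfold dilutions starting at 1/25 is a suitable series.
2. Plot all donors together, without converting to percent of maximum. This is the deciding step. If the curves share a plateau and mainly shift sideways, keep EC50. If the plateaus are far apart, use the next two readouts, and don't constrain Top to a shared value.
3. Subtract the antigen-free signal and take the area under the curve (AUC) against log dilution, over an identical range for everyone.
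4. Also calculate log(nucleocapsid-bead signal / antigen-free signal) at one dilution with near-maximal signal and tight replicates. Try 1/100, because stronger plasma can be noisy or suppress the signal through a prozone effect. A donor sitting near their own plateau is still measurable. If strong donors pile up at the same bead or detector limit, dilute further.
5. Titrate a positive pool on each plate, so you can follow drift and calibrate to a reference standard.
6. Send the pilot samples to the analyzer. Calculate its Spearman correlation with each readout, and look for flattening at the high end of the scatterplots. If one dilution does as well as AUC, run your 600 that way.

Don't skip that comparison, since this advice rests on one laboratory's format and the reason for the unequal plateaus is unsettled. Even good agreement only justifies semiquantitative ranking.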